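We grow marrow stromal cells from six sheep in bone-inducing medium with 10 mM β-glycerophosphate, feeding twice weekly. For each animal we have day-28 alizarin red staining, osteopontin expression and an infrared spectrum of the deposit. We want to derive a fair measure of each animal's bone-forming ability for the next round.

Between feeds, free phosphate equals starting phosphate plus release minus deposition. Release follows alkaline phosphatase, so it varies with animal and culture age, and feeding resets it. Because phosphate shifts osteopontin, expression confounds ability with dose. Eliminate the release term by substituting about 3 mM sodium phosphate, pH 7.4.

Deposition includes nonspecific precipitate, which infrared can miss. Measure acid-extracted calcium and phosphate colorimetrically and divide the molar amounts. Values well below bone's 1.63 suggest precipitation.

This dose comes from human cells, and reports conflict, so retitrate for sheep and assay spent medium.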